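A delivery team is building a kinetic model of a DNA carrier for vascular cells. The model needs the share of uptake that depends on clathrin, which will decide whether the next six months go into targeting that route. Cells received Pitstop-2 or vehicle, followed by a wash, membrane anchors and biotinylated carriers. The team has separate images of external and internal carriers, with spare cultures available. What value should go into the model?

Entering the percentage drop in internal signal could overstate the clathrin share and misdirect the project. That drop includes carriers that never attached, because inhibitor pretreatment can reduce binding even to synthetic anchors.

Let B be the surface signal and f(B) the internal signal that vehicle cells reach at that level of binding. A drug can change B and also multiply entry by a factor e. Then:

vehicle internal = f(B vehicle)

treated internal = e × f(B treated)

Dividing gives I = e × f(B treated) / f(B vehicle). The hasty estimate, 1 − I, equals the entry block, 1 − e, when binding is unchanged. Plan instead for both signals to fall, and recover e as follows.

1. Confirm that the dose left cells healthy, that buffers and treatment order matched, and that unpermeabilised cells show almost no internal stain.

2. Subtract background and express each signal per cell.

3. Calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal. Dye brightness cancels within each ratio.

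4. Take I/S as a first guess at e. It would be exact if uptake were proportional to binding, but uptake can change much less than binding does.

5. Measure f by titrating anchors or carriers in vehicle cells, covering the surface level of the treated cells.

6. Calculate e = treated internal / f(B treated). A value near 1 means that attachment loss could explain the whole drop.

7. Use 1 − e, with its spread across replicates, as the provisional drug-sensitive share.

8. Before calling that share clathrin-dependent, check a second attachment chemistry, unanchored carriers and binding at 4 °C.

This correction is reasoned rather than validated. The final surface signal only approximates what was available for entry, and Pitstop-2 has off-target effects. Run the model across the plausible range of e, and commit the six months only if the decision holds throughout.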